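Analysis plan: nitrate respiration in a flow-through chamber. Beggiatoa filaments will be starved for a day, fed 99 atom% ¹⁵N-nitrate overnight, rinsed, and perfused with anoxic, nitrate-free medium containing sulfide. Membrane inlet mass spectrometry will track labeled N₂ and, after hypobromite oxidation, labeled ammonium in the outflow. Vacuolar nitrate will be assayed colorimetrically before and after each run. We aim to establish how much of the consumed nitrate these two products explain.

Vacuoles can retain old nitrate through starvation, so the reloaded store may be far less enriched than the feed. Colorimetry counts both isotopes, while our product measurements follow only ¹⁵N. A half-labeled store would make complete conversion look like 50% recovery.

When perfusion begins, we will therefore extract three portions of rinsed filaments per batch and measure f = ¹⁵N-nitrate / total nitrate. Each yield will equal cumulative excess ¹⁵N in the product / (f × total vacuolar nitrate consumed). We will consider additional sinks only if a deficit survives this calculation.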